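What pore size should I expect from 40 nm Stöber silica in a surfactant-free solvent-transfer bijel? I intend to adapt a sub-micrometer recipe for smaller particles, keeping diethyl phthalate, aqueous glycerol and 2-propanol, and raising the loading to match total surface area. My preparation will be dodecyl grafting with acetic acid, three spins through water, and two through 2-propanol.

Best answer: Larger particles cover less interface per gram, but your higher loading allows for that. I would be less sure of a preparation that goes from a reactive bath to a new solvent without anyone checking the rinse in between. Surfaces can retain the effect of their last aqueous surroundings, so two powders with identical coatings need not behave alike.

With 20–30 nm silica, that workup ends near pH 3 and gives pores around 10 µm at 13% coverage. Particles taken from pH 8 are more ionized and give sub-micrometer pores. Since the reason is unknown, I can't promise those numbers for Stöber silica. I suspect that you will get a coarse network and be tempted to blame particle size.

To find out, measure the pH after the third spin and split the dispersion. Raise one part to pH 7 and another to pH 8 with 0.1 M NaOH before they meet the alcohol, and keep a third as it is. Avoid overshooting, as silica dissolves above 10. Try two coverages, such as 13% and 17%, and compare confocal sections through the fiber centers. Finer pores at pH 7–8 would tell you to make that adjustment part of every preparation.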